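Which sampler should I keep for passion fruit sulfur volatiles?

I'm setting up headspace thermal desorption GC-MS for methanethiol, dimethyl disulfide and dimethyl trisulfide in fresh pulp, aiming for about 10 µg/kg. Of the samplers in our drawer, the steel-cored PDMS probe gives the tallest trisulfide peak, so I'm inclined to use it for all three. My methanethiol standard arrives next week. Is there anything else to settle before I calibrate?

A trisulfide peak can come from trisulfide in the fruit or from methanethiol that reacts during sampling and desorption. The detector cannot tell them apart, so the tallest peak need not mark the best sampler. Steel-cored probes may boost that peak while missing methanethiol altogether. Oxidation on steel is suspected, though unproven, and switching to a carbon-containing coating is no reliable fix.

I'd use a thin-film SPME device plus one glass-jacketed PDMS stir bar, which gives you both surface area and capacity. Condition them, then hang them at a fixed height over 3 g of pulp and internal standard in a closed 20 mL vial. Give them 150 minutes at 40 °C without stirring. Desorb both in the same tube, splitless, finishing with five minutes at 240 °C.

Labs don't all see the same behavior, so test this when your standard arrives. Add only methanethiol, at about 10 µg/kg, and compare with unspiked pulp. You want a clear thiol peak and unchanged polysulfides. Then build your curves in pulp.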